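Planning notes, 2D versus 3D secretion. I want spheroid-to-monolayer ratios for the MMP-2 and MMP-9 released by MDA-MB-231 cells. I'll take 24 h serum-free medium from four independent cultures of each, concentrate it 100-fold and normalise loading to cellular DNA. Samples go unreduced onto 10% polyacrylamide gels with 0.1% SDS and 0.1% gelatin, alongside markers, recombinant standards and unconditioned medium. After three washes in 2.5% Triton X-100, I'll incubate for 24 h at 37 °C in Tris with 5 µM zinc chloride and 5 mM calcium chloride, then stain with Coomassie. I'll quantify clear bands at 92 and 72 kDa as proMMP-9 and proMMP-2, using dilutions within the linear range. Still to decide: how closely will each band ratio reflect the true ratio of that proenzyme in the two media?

Band clearing tracks proenzyme abundance if each molecule recovers similar activity in both samples. SDS separates the gelatinases from their noncovalently bound TIMPs, and exchange into Triton allows the proforms to refold with activity. Recovery is incomplete, but should be similar for the same enzyme on the same gel and therefore cancels in the ratio.

Other protease classes in a 100-fold concentrate could also digest gelatin. To bias the result, one would have to survive SDS, work in the Tris buffer, migrate at 92 or 72 kDa and rival an efficient gelatinase. Cathepsins generally favour acid and run lower, as do most likely serine proteases, and no serum or plasminogen is supplied. Substantial interference in bands aligned with the standards is therefore unlikely, and an EDTA-incubated gel could confirm this.

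Gelatin depletion during 24 hours could compress large differences, but the planned linear-range dilutions address that directly.

Each band ratio should therefore reflect the true ratio of that proenzyme reasonably closely, with a rough uncertainty of 20–30%, enough to resolve twofold changes. Because loading is normalised to DNA, it represents soluble proenzyme accumulated per unit of cellular DNA, excluding enzyme that has been activated or retained by cells and matrix.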